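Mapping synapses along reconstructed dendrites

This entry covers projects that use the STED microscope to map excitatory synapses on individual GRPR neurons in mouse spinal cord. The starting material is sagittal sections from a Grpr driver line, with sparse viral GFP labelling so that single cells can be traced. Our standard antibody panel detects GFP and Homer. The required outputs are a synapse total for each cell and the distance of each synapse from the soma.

1. Prepare new animals with Cre-dependent PSD95-tagRFP virus added to the GFP injection. The standard panel undercounts these cells because Homer is barely detectable at many of their synapses. Finer resolution cannot be relied on to recover a signal that is hardly there.
2. Do this even when Homer looks excellent elsewhere in the section. Adjacent synapses stain well, and GRPR cells have normal Homer1 mRNA, so neither observation validates the count.
3. Trace isolated cells carrying both labels. Some cells receive only one vector, and overlapping trees prevent reliable totals.
4. Mark every tagRFP punctum within the filled spines and shafts, sum them, and measure each path to the soma. Most spines should contain one, which checks that labelling worked.
5. Stain some sections for Homer and divide Homer-negative tagRFP puncta by all tagRFP puncta examined. This estimates what the panel misses, for which no established correction exists.
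6. Verify apposition to glutamatergic boutons and compare spine density with fill-only cells, because PSD95 overexpression can change synapses. Report totals as estimates, since the tag may miss some.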